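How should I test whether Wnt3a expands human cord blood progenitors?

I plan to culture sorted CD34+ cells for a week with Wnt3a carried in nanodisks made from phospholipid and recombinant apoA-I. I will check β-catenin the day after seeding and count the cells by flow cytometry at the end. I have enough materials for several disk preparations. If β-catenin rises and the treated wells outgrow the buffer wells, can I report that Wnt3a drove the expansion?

Best answer: The usual comparison of loaded disks with buffer changes two things at once, because the treated cells receive both Wnt3a and its carrier. In six-day cultures of sorted mouse marrow LSK (Lin− Sca-1+ c-Kit+) progenitors, empty phospholipid/apoA-I disks raise both the total cell count and the absolute LSK number. Your design could therefore credit Wnt3a with growth supplied by the disks.

The β-catenin check won't protect you. Empty disks cause no measurable rise in those mouse cells at 24 hours, yet they still expand the culture. The growth effect isn't established for human cells, so measure it in your own plate as follows.

1. Make an empty preparation in parallel with the loaded one, using the same materials and leaving out only Wnt3a. This is the most important addition to your plan.
2. Seed buffer, empty-disk and loaded-disk wells in replicate from the same cell suspension. It is sensible to give both disk groups the same disk dose and to keep residual detergent equal throughout.
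3. Carry all three groups through the entire week on the same feeding schedule.
4. Count total cells and absolute CD34+ cells per well. The latter is the total multiplied by the CD34+ fraction. Percentages alone can hide expansion, since a population can grow while its share stays the same.
5. Compare empty disks with buffer on both counts. A consistent difference means that your carrier preparation is active, although it doesn't tell you which ingredient is responsible.
6. Compare loaded disks with empty disks on both counts. This shows what Wnt3a adds when the carrier is already present.

If loaded disks beat buffer but only match empty disks, you have not shown a growth benefit from Wnt3a. If they consistently beat empty disks, report that margin as Wnt3a's contribution.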